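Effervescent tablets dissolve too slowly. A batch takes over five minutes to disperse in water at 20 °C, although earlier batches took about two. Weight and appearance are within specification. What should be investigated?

Check compression and lubrication first, since either can slow dissolution without changing weight or appearance. Harder, less porous tablets admit water slowly, so compare hardness, thickness and press records with a good batch, and reduce the force if they have shifted. Excess magnesium stearate or longer blending makes tablets water repellent. Restore the original amount and mixing time, or consider a soluble lubricant such as PEG 6000.

Next comes moisture, which consumes some acid and bicarbonate prematurely and can harden tablets in storage. Review granule drying, pack seals and room humidity, ideally about 25% RH or below. Then check raw materials for coarser acid or bicarbonate, a different grade or extra binder.

The quickest way to separate these is to test good and slow tablets side by side at 20 °C, both whole and gently crushed. If crushing removes the difference, suspect compression or binder. Powder that floats and resists wetting suggests lubricant. Weak fizzing with less total gas, measured as mass loss on a balance, indicates prior reaction or a blend error. Slow fizzing with normal total gas points to particle size or grade.

If blend remains, press it at three forces to see whether two minutes is recoverable with acceptable friability. Failing that, make small batches, swapping one ingredient lot at a time.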